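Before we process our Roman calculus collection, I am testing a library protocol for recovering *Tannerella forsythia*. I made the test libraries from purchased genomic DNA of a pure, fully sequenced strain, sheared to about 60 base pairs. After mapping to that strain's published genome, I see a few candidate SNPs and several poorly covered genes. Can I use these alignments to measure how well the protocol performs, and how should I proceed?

Your DNA comes from one pure strain, and your reference is that strain's own genome. Species identity is already settled, so ordinary mapping is the right approach.

The trouble arises in mixed communities. Ancient calculus often includes *Candidatus* Tannerella abscondita, which maps to *T. forsythia* but lacks prtH and forsylisin, imitating an ancestor that had yet to gain virulence. Such material needs de novo assembly and clustering at 95% average nucleotide identity before a reference is chosen. Your tube contains no unknown relative, so proceed as follows.

1. Trim adapters and merge overlapping read pairs. Discard fragments shorter than about 30 bases, which are hard to place reliably.
2. Align to the published genome with the settings you intend to use for short ancient fragments.
3. Remove duplicates and filter on mapping quality, keeping a copy of the unfiltered alignment.
4. Record the fraction of reads mapped, duplication rate, fragment lengths, mean depth and breadth of coverage for each library. Compare libraries at equal read counts.
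5. Divide each gene's mean depth by the genome-wide median, and plot that ratio against GC content. A decline toward AT-rich genes points to composition bias in preparation or sequencing.
6. Inspect the weak genes in the unfiltered alignment. If their coverage returns, repeats and your mapping filter probably explain the gaps.
7. Call SNPs with your usual depth and base quality thresholds, requiring support on both strands. Near-fixed variants shared by all libraries probably reflect small differences between the stock and its published sequence. Scattered, weakly supported calls are more likely errors.

Report uneven recovery as a property of the protocol and pipeline, and keep a list of the affected genes. Sheared modern DNA lacks ancient chemical damage, so treat this performance as a best case.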